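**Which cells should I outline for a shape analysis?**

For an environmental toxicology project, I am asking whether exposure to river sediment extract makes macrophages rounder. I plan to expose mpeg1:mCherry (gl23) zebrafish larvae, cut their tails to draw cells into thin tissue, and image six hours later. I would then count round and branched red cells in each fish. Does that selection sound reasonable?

Add mpx:GFP (i114) and restrict your shape scoring to cells without green throughout their cytoplasm. Perhaps a quarter of the red cells at such wounds are neutrophils, which gl23 also labels. They are naturally rounder, so an extract that attracts more neutrophils would seem to round up macrophages.

Set thresholds on single-reporter siblings and inspect individual slices. Treat cells evenly filled with both colors as neutrophils, but retain red cells with only green inclusions. That proportion is approximate and not widely verified, so measure it in each exposure group.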